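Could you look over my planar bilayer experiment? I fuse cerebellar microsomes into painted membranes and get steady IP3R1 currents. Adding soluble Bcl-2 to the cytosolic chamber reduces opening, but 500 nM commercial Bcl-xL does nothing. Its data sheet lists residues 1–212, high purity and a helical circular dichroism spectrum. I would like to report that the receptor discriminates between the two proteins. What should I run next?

Replace the Bcl-xL before collecting more currents. Yours lacks its membrane-inserting tail, and Bcl-2's ability to work without a tail does not transfer to its relatives. Your apparent selectivity may simply reflect the construct.

Obtain the complete 1–233 protein and request an intact mass for that lot. A full-length plasmid is no guarantee, because the end can be cleaved during production.

Then qualify it away from the channel, as a helical spectrum establishes only folding. Combine dye-loaded vesicles with 100 nM Bax and 20 nM cBid, and titrate Bcl-xL from 8 to 500 nM. Relative to wells without Bcl-xL, good material should suppress release at tens of nanomolar. Tailless material may need micromolar amounts.

Back at the bilayer, use an IP3 concentration well below saturation. Compare buffer, your commercial stock and 0.1, 0.3 and 1 µM complete protein, keeping Bcl-2 as the positive control. The tail's importance rests on limited patch-clamp evidence, so let this test decide for your system. If the complete protein inhibits, drop the claim that only Bcl-2 acts.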